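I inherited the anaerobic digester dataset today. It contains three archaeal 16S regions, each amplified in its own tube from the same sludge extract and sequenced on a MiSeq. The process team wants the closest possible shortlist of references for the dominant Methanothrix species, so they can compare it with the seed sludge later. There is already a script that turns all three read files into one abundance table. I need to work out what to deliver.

Each primer pair has its own bias, so one organism's share of the reads will differ among my three libraries. The script fits those counts on the assumption that a reference contributes equally to all the regions it amplifies. Too many Methanothrix reads in one library could be explained by extra references that amplify only there. Base errors could draw in close neighbours as well. I therefore cannot treat the combined table as the overlap of three lists. It should help on average, but one region could resolve this species better.

I will first prepare the database for our archaeal primers and read length, with two mismatches allowed per primer. Next I will drop read sequences under 0.01% of their region's total and exclude references with perfect primer matches but no reads in that region. I should check for a shallow library, which could remove real, rare members.

The essential step is to make four runs on the full community, three with one region each and one with everything, all under identical settings.

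For each output, I will pull every group of indistinguishable references assigned to the species. Keeping just the biggest could lose divergent gene copies. Each member gets its group's frequency divided by the group size. Dividing those values by the species total gives p, and exp(−Σ p ln p) gives the effective number of candidates.

The team will get all four numbers and the list from the lowest-scoring run. If that is a single-region run, I will compare Methanothrix counts between libraries and inspect the joint additions for references confined to one region.

I will label the list provisional, because picking the tightest result is unvalidated and our organism might be missing from the database. I have no isolate for full-length Sanger sequencing, so my check will be whether the other regions' reads support the candidates.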